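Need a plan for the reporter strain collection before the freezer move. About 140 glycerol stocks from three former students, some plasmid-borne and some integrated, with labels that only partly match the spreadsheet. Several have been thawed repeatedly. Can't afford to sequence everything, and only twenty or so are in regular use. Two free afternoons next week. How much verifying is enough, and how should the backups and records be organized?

I'll verify the twenty working strains, plus anything irreplaceable or in a pending paper, and move the rest marked as unverified, to be checked when needed.

1. Beforehand, I'll photograph the boxes, ask the former students about ambiguous labels, and prepare plates, primers and cryolabels.
2. On the first afternoon, I'll inventory on dry ice, giving every tube a permanent number. I'll streak priority strains on selective plates from the least-thawed stocks, scraping without thawing.
3. The evening before the second session, I'll start overnight cultures from two colonies each.
4. On the second afternoon, I'll freeze duplicates in 15 to 20 percent glycerol, run PCR across the promoter-reporter junction or integration site, and test induction against a known control. Stocks stay provisional until they pass.

Correct resistance, PCR product and response are enough for routine use. Sequencing is for mismatches, point mutants and constructs PCR can't distinguish. If a strain fails, I'll try more colonies or retransform from saved plasmid.

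Working vials go in one freezer and untouched masters in another, ideally outside the move, with plasmid minipreps at -20 °C. One shared sheet will hold number, original label, maker, host, construct, plasmid or integration site, resistance, locations and verification date.

I'll keep all the originals for now, and move them on dry ice once the destination freezer has held temperature overnight.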